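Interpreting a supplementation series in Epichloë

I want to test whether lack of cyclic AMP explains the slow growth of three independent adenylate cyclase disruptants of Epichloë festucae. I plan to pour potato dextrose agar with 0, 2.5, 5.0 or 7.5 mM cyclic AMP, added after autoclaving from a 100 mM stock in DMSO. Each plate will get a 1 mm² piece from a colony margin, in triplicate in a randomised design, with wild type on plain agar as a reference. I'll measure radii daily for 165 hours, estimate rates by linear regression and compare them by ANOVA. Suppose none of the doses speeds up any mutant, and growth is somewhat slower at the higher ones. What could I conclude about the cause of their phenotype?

Supplementation tests the hypothesis only if the additive enters the cells and its solvent leaves growth alone. With a 100 mM stock, your 2.5, 5.0 and 7.5 mM plates will contain 2.5%, 5% and 7.5% DMSO, while the zero plate has none. Several percent DMSO commonly slows fungal growth, and the upper levels can inhibit it strongly. Solvent inhibition therefore rises with every dose and could cancel or outweigh a real rescue. All three mutants share that problem, and wild type on plain agar cannot reveal it.

You could conclude only that this preparation failed to restore growth. Lack of cyclic AMP could still be the cause, and the slowing at higher doses may well be due to DMSO.

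Repeat the series with the sodium salt of cyclic AMP in water, filter-sterilised and matched to the medium's pH, and include wild type at every dose. If that also fails, try a more permeant analogue such as 8-bromo-cAMP, and complement the mutants with the intact gene.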